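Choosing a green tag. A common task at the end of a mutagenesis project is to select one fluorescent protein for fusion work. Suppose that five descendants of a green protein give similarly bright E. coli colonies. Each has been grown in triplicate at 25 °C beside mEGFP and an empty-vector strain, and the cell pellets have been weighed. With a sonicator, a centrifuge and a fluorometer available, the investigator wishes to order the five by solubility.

Avoid the sonicator. Fluorescence can survive aggregation, and sonicated aggregates may remain suspended, inflating apparent solubility. Instead, rock the cells for 15 minutes at room temperature in B-PER, a mild detergent reagent, at 4 mL per gram. Centrifuge above 20,000 × g for 10 minutes and bring both fractions to equal volume. Order the variants by the supernatant's share of their combined, background-corrected fluorescence, provided mEGFP extracts well. Support for this practice is anecdotal and inconsistent across laboratories, so confirm it by applying both lysis methods to portions of the same cultures.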